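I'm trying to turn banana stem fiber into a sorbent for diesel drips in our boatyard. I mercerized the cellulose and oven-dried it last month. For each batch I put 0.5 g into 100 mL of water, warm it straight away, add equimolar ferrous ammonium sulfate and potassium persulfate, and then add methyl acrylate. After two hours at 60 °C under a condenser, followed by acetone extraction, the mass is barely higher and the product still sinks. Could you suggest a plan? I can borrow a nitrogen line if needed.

The first thing I would change is how long the fiber spends in water. Yours goes from oven-dry to reacting within minutes. Its pores probably closed during drying, and nitrogen cannot reopen them. A day of reswelling can take grafting from a few percent to well over half the fiber's weight.

Set up replicate flasks, each with 0.5 g of fiber in 100 mL of water, and stir them gently for 24 hours at room temperature. The next day, prepare matching flasks with dry fiber as controls. Keep the soaked material in its own water, and run everything under air, with condensers, in the hood.

Bring each flask to 40 °C, add the iron salt and persulfate, and stir for 10–15 minutes. Keep them equimolar, because cutting iron to avoid radical scavenging may cost you yield. Start at a few millimolar and tune the dose later. Slowly add distilled monomer to 0.24 mol/L, then maintain 55–65 °C for two hours.

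Wash the solids with water, Soxhlet-extract with acetone for 72 hours, and dry. Divide the mass gained by the starting dry mass and multiply by 100. Extract again to make sure the mass holds, and look for a stronger ester band near 1735 cm⁻¹ than your mercerized fiber shows.

The evidence for this recipe is narrow and may not transfer exactly to banana, which is why you need the controls. If soaking helps, lengthen it until the gain plateaus. If both sets stay low, verify the liquid's temperature, the persulfate dose and the reaction time, holding the water-to-fiber ratio fixed. Only then would I borrow the nitrogen line.

For your purpose, aim for roughly 90% grafting. Lightly grafted fiber may pick up no diesel, whereas heavily grafted fiber may hold a few grams per gram. Measure that on your own product.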